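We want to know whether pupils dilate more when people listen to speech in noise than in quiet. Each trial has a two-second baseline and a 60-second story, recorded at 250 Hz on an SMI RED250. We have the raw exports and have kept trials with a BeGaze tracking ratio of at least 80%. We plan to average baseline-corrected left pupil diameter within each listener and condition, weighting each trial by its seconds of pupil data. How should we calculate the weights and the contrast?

The weights follow from how samples are classified. A story of duration T, sampled at rate f, should yield N = fT samples per eye. Of these, V have a positive diameter and no blink label, B are labeled as blinks, and L are otherwise lost:

N = V + B + L.

Only V measures the pupil, so measured time is V/f and coverage is V/N. SMI's tracking ratio does not penalize blinks, so it behaves roughly like (V + B)/N. Multiplying it by T therefore adds about B/f seconds that were never measured.

That excess would be modest if B contained only real blinks, each lasting a few hundred milliseconds. However, SMI's blink detection apparently has no maximum duration, so long dropouts can enter B. A story rated 98% could lack over a third of its left pupil data and still receive almost full weight. The weights must come from V.

1. Before interpolation or smoothing, count V for the left eye. Measured seconds are V/250, and coverage is V/15,000.
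2. Exclude stories with a blink over 5,000 ms. Inspect coverage too, because shorter gaps accumulate.
3. Require at least 200 valid baseline samples and no baseline blink over 500 ms, since baseline error shifts every corrected value.
4. Remove 100 ms on each side of blinks, finish cleaning, and recount. Divide by 250 to obtain usable seconds, w.
5. Let d be the cleaned story mean minus its baseline mean. Calculate Σwd/Σw for each listener and condition, then subtract quiet from noise.
6. Report exclusions by rule, with the median and minimum measured and usable seconds in retained stories.

These thresholds are practical starting points, and the typical size of the excess is unknown. Plot coverage against the ratio and inspect both eyes' labeled traces where they disagree. Long or one-eyed gaps suggest tracking loss.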